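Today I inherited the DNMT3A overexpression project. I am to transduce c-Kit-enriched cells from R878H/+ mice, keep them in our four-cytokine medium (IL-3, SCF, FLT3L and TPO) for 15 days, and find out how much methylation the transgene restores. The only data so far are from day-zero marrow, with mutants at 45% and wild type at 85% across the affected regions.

These heterozygous cells have enough DNMT3A activity to remethylate partly without help, probably because culture sustains its expression. Measuring from 45% would therefore flatter my transgene. I will expect an empty-vector level of C = 45 + 40f, where f is the fraction culture restores. Guessing 0.25 to 0.5 gives 55% to 65%, and I will power for 65%, which takes roughly four times the replicates. Evidence is sparse, so I should check f in a 15-day pilot. My reported rescue will be (treated − C)/(85 − C), using the control actually measured that day.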